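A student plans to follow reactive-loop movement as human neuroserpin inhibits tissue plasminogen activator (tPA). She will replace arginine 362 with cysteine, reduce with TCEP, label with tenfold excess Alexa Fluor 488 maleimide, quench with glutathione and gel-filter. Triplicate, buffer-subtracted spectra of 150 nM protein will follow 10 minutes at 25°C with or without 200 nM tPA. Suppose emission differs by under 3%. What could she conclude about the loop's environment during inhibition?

Let's imagine we report that the loop's environment doesn't change, and we turn out to be wrong. The labelling worked, free dye was removed and the triplicates agreed. Working backwards, what did none of those checks establish? They never showed that tPA reacted with the labelled protein.

So we draw the reactive loop and mark the bond that tPA attacks, Arg362–Met363. Arginine 362 is the P1 residue. Its side chain enters tPA's specificity pocket and pairs with the aspartate at the bottom, positioning the bond for cleavage. Cleavage then allows the loop to insert into sheet A. We have replaced that arginine with a cysteine carrying a bulky, negatively charged dye. To see a change, we need a substantial fraction of the serpin to react within ten minutes, and with this substitution we should expect essentially none. More enzyme or a longer wait is unlikely to rescue it.

Could the loop instead move without the dye reporting it? That is possible, since Alexa Fluor 488 is fairly insensitive to polarity and responds mainly to nearby quenching residues. Could we also miss a transient complex? Neuroserpin–tPA complexes do break down comparatively quickly, although the cleaved serpin keeps its loop inserted. Both points matter for a redesign, but both require a reaction that we have probably prevented.

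She can therefore conclude nothing about the loop's environment during inhibition, because the likeliest explanation for the flat spectra is that inhibition never occurred. We would keep Arg362 and place an environment-sensitive dye such as NBD farther from the cleavage site, for example at P9. We would then compare the labelled protein with wild type in a tPA activity assay and by SDS-PAGE for covalent complex and cleaved serpin, before recording fluorescence continuously from the moment of mixing.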